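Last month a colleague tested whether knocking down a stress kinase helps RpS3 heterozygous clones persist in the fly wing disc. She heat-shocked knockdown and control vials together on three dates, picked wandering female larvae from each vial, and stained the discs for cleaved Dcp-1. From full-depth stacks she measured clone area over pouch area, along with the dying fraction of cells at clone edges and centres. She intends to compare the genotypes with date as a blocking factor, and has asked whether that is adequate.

Her analysis is adequate and she should run it as planned.

Comparisons of Minute coverage go wrong when the groups contain different proportions of males and females. Loser cells occupy considerably less of the pouch in males, even though border apoptosis shows no detectable sex difference. An unsexed knockdown sample with extra females can therefore pass for a rescue. Here, however, she picked females from every vial. The male fraction is zero in both groups, so sex composition cannot produce a difference between them, and she needs neither a correction nor further dissections.

She can take each disc's loser area divided by pouch area, fit genotype and heat-shock date, and report the genotype effect with its confidence interval. Blocking by date is appropriate because coverage drifts between inductions, and each date has its own controls. She should analyse border and centre death as separate outcomes. Higher coverage together with reduced border death would support protection from competitive killing, whereas higher coverage alone would point towards growth. Her conclusion will apply to female discs.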